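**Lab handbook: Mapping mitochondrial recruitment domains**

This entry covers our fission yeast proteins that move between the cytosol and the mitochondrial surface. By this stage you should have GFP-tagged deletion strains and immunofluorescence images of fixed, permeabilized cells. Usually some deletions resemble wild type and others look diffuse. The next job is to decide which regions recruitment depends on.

1. Reimage every strain alive at near-native expression. Processing can strip cytosol, disguising poor recruitment even when other deletions look diffuse, or erase real recruitment.
2. Outline mitochondria using a separate marker, so GFP cannot bias the mask.
3. Subtract background and divide summed mitochondrial GFP by whole-cell GFP, which counts unbound protein too.
4. Compare 20–30 cells per strain with wild type before calling regions required or dispensable, since normal shares can be small.
5. Check each strain against its fixed images, because these distortions are not universal.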